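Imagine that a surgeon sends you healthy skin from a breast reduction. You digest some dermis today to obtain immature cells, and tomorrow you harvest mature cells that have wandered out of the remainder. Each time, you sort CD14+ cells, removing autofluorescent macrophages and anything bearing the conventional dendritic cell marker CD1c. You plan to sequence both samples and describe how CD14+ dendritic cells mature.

Now, which cells did you just throw away? You discarded the very ones that migrate. Conventional cDC2 are CD1c+ but lack CD14. Cells carrying both markers are your monocyte-derived dendritic cells. What you kept were macrophages, which have little CCR7 and tend to stay at home.

Could you simply take everything that is CD14+? Then today's tube holds two cell types and tomorrow's essentially one. Call the macrophage share of today's RNA f. A dendritic-specific gene that never changes will seem to rise by one divided by one minus f. If that share is half, you have invented a doubling.

So on both days, exclude autofluorescent cells and XCR1+ cDC1, plot CD14 against CD1c, and sort the double positives. Give each day its own fluorescence-minus-one controls, and accept dim CD1c staining, since culture lowers it slightly.

The evidence here is limited, and not every laboratory sees the same thing. Test it by digesting the leftover tissue. You should find CD14+CD1c− cells there, and very few among the wanderers.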